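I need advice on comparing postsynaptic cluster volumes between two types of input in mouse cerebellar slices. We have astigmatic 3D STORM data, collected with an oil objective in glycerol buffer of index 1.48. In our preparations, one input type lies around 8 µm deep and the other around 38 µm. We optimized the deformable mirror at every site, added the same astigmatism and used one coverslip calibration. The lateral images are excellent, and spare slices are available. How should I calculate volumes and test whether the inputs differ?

Your two groups sit 30 µm apart in depth but received the same astigmatism. Even at index 1.48, higher-order spherical aberration accumulates with depth and survives the mirror's correction. It makes spots rounder, so your calibration probably compresses the deep clusters along z. Identical synapses could then appear to differ in volume, despite excellent lateral images.

Recalibration will not fully rescue these data. Axial error is approximately the uncertainty in the width difference, wx − wy, divided by its slope against z. Stretching z back also stretches the noise, which biases volumes. Reimage the spare slices with stronger astigmatism at the deeper sites.

1. Measure a reference curve of wx − wy against z near the coverslip.
2. Simulate spots at each depth d, preferably vectorially, with W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. W is path error, ns and ni are the sample and oil indices, and ρ is normalized pupil radius. Keep NAρ below ns.
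3. Refocus and subtract only your corrected modes, retaining the higher orders.
4. Fit the simulated spots over a range of astigmatism amplitudes with your localization software. Tabulate the amplitude that recovers the reference at each depth.
5. Measure each site's depth, pre-correct spherical aberration and optimize on blinking molecules.
6. Apply the tabulated amplitude. Check that spots elongate perpendicularly on either side of focus and that stage steps, scaled for focal shift, give matching z shifts.
7. Record overlapping planes, assign z from the matched curve, correct drift and focal shift, and merge where shared clusters coincide.

Only then segment both groups by the same rule and compare them, treating animals as replicates. Matched curves do not establish absolute size accuracy, and deep sites may still have more background. Compare localization precision between groups, and if possible check that a common reference structure measures the same at both depths.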